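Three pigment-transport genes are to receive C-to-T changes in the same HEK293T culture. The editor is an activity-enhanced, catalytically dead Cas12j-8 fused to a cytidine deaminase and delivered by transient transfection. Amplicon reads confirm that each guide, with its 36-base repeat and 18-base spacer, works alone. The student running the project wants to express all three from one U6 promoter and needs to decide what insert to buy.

The edited fraction at a site reflects editor activity, spacer quality, guide dose and how usable the transcript is. Test-tube biochemistry predicts trouble with the last factor, since Cas12j cuts its arrays using RuvC. Yet in these cells, spacers separated only by repeats support roughly single-guide editing, and a trailing ribozyme appears dispensable. The mechanism is unknown and few spacer sets have been tried.

It follows that the first insert should contain just three repeat-spacer pairs, with no tRNAs or ribozymes. Allowing seven bases for initiation and termination gives 3 × (36 + 18) + 7 = 169 bases before cloning ends.

To isolate transcript usability, hold the other factors steady. With editor and total guide DNA fixed, measure editing at the same base for the array (A), the single guide (S) and the three single-guide plasmids mixed (M). M/S reflects sharing of dose and editor, while A/M reflects linking the guides. Accept the array when A/M is one within replicate variation. If it is lower, experiment with order, a terminal repeat or a 3′ ribozyme before internal processing elements.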